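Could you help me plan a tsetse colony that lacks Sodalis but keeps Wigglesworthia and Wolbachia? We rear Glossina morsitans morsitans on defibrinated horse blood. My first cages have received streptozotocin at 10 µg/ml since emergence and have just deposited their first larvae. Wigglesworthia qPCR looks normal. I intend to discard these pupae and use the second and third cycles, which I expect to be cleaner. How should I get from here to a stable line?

Your pupae arrive one at a time, because a female raises a single larva per gonotrophic cycle, and each further larva requires working ovaries. Streptozotocin at 2.5–20 µg/ml allows the first deposition but causes ovarian atrophy that prevents later ones. Wigglesworthia remains at normal density, so the damage is probably direct and your qPCR cannot reveal it.

Save the pupae you have, since these mothers are unlikely to give you more. Then start fresh cages as follows.

1. From emergence, offer blood containing 0.5 µg/ml streptozotocin at every meal, roughly every 48 hours. This dose sustains breeding while yielding cleared offspring. Skip injections, which only about halve Sodalis on their own and are not needed with feeding.
2. Set up untreated cages in parallel. Mate all females at three to four days old, and keep dosing the treated group throughout reproduction.
3. In each cycle, divide larvae deposited by surviving females and compare the groups. Withhold judgment on fertility until at least the second cycle. If deposition ceases, dissect ovaries and measure Wigglesworthia. Shrunken ovaries with normal density point to toxicity.
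4. Store every pupa by cycle, and choose founder cohorts only after screening.
5. Screen offspring for Sodalis by both microaerophilic culture and qPCR of a single-copy gene such as exochitinase, with untreated flies as positive controls.
6. For Wigglesworthia and Wolbachia separately, calculate symbiont genome copies divided by host genome copies, and compare with controls of the same age.
7. Intercross the cleared offspring on drug-free blood. Confirm that their progeny are negative, then retest the colony every two weeks.

Support for these doses comes from a single colony, and the minimum effective dose, exact toxic threshold and mechanism of damage are unknown. Use your own yield per cycle to decide how many cages you need.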